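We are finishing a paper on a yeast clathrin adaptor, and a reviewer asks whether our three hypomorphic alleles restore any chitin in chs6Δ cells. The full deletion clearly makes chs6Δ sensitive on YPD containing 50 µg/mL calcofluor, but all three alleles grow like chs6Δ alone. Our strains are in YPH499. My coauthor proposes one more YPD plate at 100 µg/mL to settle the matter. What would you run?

I would run 50 µg/mL on neutral-buffered synthetic complete agar. Hypomorphs are likely to restore only a little chitin, if any, and YPD can miss that. Your coauthor's plate would not settle it, because that much dye can inhibit an adaptor mutant whose chitin has not risen.

Supplement 900 mL of sterile, cooled synthetic complete agar with 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation. Add calcofluor to 50 µg/mL, and make a dye-free batch too.

Few mutants have been characterized this way, so verify your plates first. They should inhibit chs6Δ apl6Δ relative to chs6Δ and leave chs6Δ apl1Δ growing. Adjust to the lowest dose that does both.

Next, plate tenfold dilutions of the three alleles with those controls, wild type and your deletion. Photograph them after two and three days at 30°C. Repeatable inhibition that depends on dye suggests partial restoration, even with resistance on YPD.

Finally, measure chitin in independent cultures of all three, normalize to wild type, and show the reviewer whether each exceeds chs6Δ.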